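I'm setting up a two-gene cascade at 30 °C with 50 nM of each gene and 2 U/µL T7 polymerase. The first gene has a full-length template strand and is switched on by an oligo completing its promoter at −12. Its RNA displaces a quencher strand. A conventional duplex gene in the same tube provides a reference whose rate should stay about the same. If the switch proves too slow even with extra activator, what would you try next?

I'd start with how the finished promoter is put together. Extra activator can fill empty sites, but each filled site still has a break in one backbone. Where an enzyme is sensitive to which backbone that is, complete assembly can still give slow output, and pushing assembly harder won't cure it.

Because your template is full length, the break lies in the non-template strand. You could spend weeks redesigning the docking arm in the belief that annealing had failed. More polymerase would speed your reference as well, and the penalty for this nick persists across 1–4 U/µL anyway.

At 30 °C, a non-template nick at −12 makes RNA-driven responses take about twice as long, whereas a template nick comes close to an intact promoter. This is an observed preference, and weaker binding is only a candidate explanation.

Swap the strands' roles. Order one non-template strand running through the docking arm, promoter and transcribed region, and a template strand with its 3′ end at −12. Redesign the activator to provide the missing template bases and pair stably with the arm, and use at least 50 nM. Then compare onset and half-response times for old and new switches, with intact and activator-free controls, keeping the transcript and enzyme batch constant.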